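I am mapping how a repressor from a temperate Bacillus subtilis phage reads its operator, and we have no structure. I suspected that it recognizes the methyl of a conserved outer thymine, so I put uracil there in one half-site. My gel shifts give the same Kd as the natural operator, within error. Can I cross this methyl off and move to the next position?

Not yet. The complex may rearrange around uracil and recover the lost binding energy. Measure replicate affinities for 60-base-pair duplexes carrying T:A, U:A, C:G and 5-methyl-C:G there, and estimate the methyl's contribution as RT ln[Kd(C)/Kd(5-methyl-C)]. Footprint the thymine, uracil and methylcytosine versions with DNase I, both free and saturated with repressor. If methylation restores binding with a normal footprint, recognition is supported. A uracil pattern that differs only when bound means you measured a different complex. Evidence for such compensation is thin, so let these checks decide your case.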